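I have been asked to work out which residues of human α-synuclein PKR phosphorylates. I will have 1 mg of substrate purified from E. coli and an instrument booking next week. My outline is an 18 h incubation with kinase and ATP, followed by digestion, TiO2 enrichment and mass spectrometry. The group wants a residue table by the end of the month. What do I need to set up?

Identification alone won't implicate PKR, since about half the sites found this way also appear with ATP alone. That varies by lab, so I must test our preparation. One control would miss roughly half the shared sites, which come and go between runs.

If our controls contain sites, I'll first try crediting only those whose normalised peak areas rise beyond replicate scatter. If PKR really does modify the others, deleting them would be wrong, so they stay listed as possible. I'll book three PKR reactions and three ATP-only reactions, processed identically.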